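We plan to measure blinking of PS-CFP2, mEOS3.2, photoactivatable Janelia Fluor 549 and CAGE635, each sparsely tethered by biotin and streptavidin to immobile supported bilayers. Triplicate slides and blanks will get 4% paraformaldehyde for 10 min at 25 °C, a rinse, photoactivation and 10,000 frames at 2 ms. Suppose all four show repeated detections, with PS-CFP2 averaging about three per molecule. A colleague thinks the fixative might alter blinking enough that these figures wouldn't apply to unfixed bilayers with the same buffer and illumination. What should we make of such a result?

Your colleague's concern has a chemical basis, since formaldehyde reacts with lysines and other nucleophiles and could alter a fluorophore's surroundings. To undermine your result, though, it would have to create repeated detections or substantially change dark-state entry, recovery or bleaching.

That seems unlikely after ten minutes and a rinse. The PS-CFP2 and mEOS3.2 chromophores sit inside rigid barrels, while fixation mainly modifies surface residues. Formaldehyde is small enough to reach some internal sites, so modest shifts are possible, but these proteins generally retain their switching after fixation. The two caged dyes offer few targets for lasting modification, and free fixative is removed before imaging. Repeated detections in four probes with such different chemistry are more simply explained by their intrinsic dark states.

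Fixation could also matter by stopping movement or changing the local environment, but your bilayers are already immobile, and the tethered probes face the same buffer either way.

I would read the result as real blinking that should carry over approximately to unfixed bilayers with the same buffer and illumination, including about three detections per PS-CFP2 molecule. Counting each detection as a molecule would therefore overcount PS-CFP2 roughly threefold. An unfixed comparison is needed only if small differences matter to you.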